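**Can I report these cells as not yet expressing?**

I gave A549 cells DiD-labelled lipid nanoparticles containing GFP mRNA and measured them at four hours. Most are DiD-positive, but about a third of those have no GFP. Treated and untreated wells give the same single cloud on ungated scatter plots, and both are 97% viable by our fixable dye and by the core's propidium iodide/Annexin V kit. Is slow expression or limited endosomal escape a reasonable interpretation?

**Best answer:** The usual approach is to gate dye-negative singlets and read expression, and its weakness is that damaged cells can slip through. That matters when nanoparticles create a low-forward-scatter population that holds particles, barely expresses, and stains with propidium iodide/Annexin V while partly escaping the fixable dye.

Your scatter is unchanged and your stains agree, so ordinary gating is right. Set thresholds from your controls and report viable, particle-positive cells without detectable GFP. Delay and limited escape are both reasonable hypotheses, and a time course with cell counts will help separate them.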